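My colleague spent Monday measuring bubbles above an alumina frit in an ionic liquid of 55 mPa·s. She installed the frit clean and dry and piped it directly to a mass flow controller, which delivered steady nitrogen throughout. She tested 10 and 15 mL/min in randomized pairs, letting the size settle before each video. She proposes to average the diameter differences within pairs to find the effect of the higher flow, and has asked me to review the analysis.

Keep the randomized pairs and analyze them as she proposes. Neighboring recordings share much the same temperature and liquid condition, and the random order stops slow drift from consistently favoring either setting.

Mixing the order does cause trouble when one of the conditions is oscillatory flow through a porous diffuser in a viscous, wetting liquid. The reverse pulses are thought to carry liquid into the pores, leaving later steady bubbles undersized for half an hour or even until the frit is dried. In that experiment, all steady references have to precede the first oscillation.

Her frit, however, began dry and received only steady forward flow from the controller. Moving between 10 and 15 mL/min supplies no reverse pulses, so there is no reason to rearrange the measurements or discard the later ones.

For each pair, she should subtract the number-mean diameter at the lower flow from that at the higher flow. She can then report the average difference and its scatter, describing the pairs as repeated measurements on one frit and one fill.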